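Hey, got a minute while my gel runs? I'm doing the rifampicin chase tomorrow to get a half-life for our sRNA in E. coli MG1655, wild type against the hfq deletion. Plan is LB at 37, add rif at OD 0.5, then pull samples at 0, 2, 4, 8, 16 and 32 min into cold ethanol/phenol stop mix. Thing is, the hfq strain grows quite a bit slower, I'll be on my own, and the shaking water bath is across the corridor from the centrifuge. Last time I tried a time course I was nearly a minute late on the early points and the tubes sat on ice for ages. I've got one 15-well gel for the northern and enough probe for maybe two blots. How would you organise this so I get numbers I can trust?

Run the strains one after the other, keep everything beside the bath, and spin only after each chase ends. The slower hfq strain gives you a natural stagger.

1. Today, label tubes and prepare 0.4 ml of stop mix (95% ethanol, 5% phenol) per 2 ml sample. Make rifampicin at 50 mg/ml in DMSO and keep it dark.
2. Dilute both overnights 1:100 into 30 ml LB and chase each at OD 0.5. If they threaten to overlap, restart or dilute the later one well beforehand.
3. Keep your times for wild type, but use 0, 1, 2, 4, 8 and 16 minutes for the mutant, since many sRNAs decay much faster without Hfq.
4. Take zero just before adding rifampicin to 500 µg/ml, then start a count-up timer. Pipette each sample straight into cold stop mix, invert, and record the actual time. A late point is still good if you know when you took it.
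5. Leave stopped samples on ice, where they will be fine for the length of the chase, then spin together at 4 °C and freeze the pellets at minus 80. If the second culture is ready first, freeze the stopped samples on dry ice and spin later.
6. Load all twelve samples at 5 to 10 µg each, plus a ladder. Use the spare lanes for 1:4 and 1:16 dilutions of wild-type zero to check linearity, and probe 5S for loading.
7. Normalise to 5S and each strain's own zero, then fit the natural log of signal against actual time. Half-life is 0.693 divided by the decay rate. Exclude any initial lag and points near background.

Save the second blot for independent cultures, adjusting the times or loading more mutant RNA if its signal vanishes early. Hybridising two membranes together would stretch the probe to a third replicate. Rehearse the first four minutes with water today, with the tubes racked in order.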